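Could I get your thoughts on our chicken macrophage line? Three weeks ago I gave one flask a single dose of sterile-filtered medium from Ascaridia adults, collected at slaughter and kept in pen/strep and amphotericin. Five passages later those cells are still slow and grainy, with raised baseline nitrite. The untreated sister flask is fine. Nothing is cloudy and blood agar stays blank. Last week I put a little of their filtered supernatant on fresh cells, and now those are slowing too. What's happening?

You've most likely introduced mycoplasma from the worms or their chicken host. An effect that survives five passages and transfers in filtrate suggests something replicating, since worm products or endotoxin would have been diluted away. Mycoplasmas can pass filters, survive those drugs and leave medium and blood agar looking clean. A chicken virus, such as a reovirus or adenovirus, comes second.

1. Quarantine both affected cultures and their reagents. Freeze cells and supernatant for testing, and stop using that worm medium.
2. Run a broad mycoplasma PCR on both cultures, the sister flask and the original worm medium. Sample cultures after three days without feeding, and sequence any product.
3. If negative, confirm with 16S PCR, then ask a poultry diagnostic lab for a virus screen. Tell your biosafety officer, as you may be propagating an avian pathogen.
4. If that finds nothing, pass untreated and UV-inactivated supernatant through two rounds of fresh cells. Carried-over cytokines will fade, whereas an infection should persist only in the untreated arm.

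I'd discard the affected cells, clean the incubator and hood, and restart from tested stock. In future, add ciprofloxacin to your current drugs to cover mycoplasma, at 10 µg/mL in the worm washes and 5 µg/mL throughout worm culture. Those are Ascaris doses, so first compare mycoplasma, motility and secretion activity with and without it. Screen each day's harvest for mycoplasma, use only negative ones, and filter at 0.1 µm, which reduces mycoplasma carryover but won't remove viruses. Repeat any experiments that used this batch, since the nitrite can't yet be credited to Ascaridia.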